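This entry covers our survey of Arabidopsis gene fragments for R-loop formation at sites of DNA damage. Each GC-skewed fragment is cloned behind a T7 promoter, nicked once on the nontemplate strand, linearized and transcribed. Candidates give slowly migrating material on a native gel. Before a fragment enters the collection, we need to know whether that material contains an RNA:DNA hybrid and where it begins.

Do not reject a candidate because S1 sensitivity survives RNase H. The displaced strand has a free end and can pair with itself, so removing RNA may expose the template and increase cutting.

1. Predict DNA folding downstream of the nick, because weakly folding flaps may simply reanneal.
2. Verify near-complete nicking, since intact molecules dilute the signal.
3. Titrate S1 until nicked, untranscribed DNA is barely cut, because bare nicks are also targets.
4. Compare no enzyme, S1, RNase H and both, with and without nicking and transcription, to isolate the cause of breakage. Add the two enzymes simultaneously, because gaps may close.
5. Locate the start on a native gel. With total length L, nick position n from the upstream end and hybrid length h, expect a band at n and a smear near L − n − h. Much DNA stays whole.
6. Confirm RNA removal by loss of the S9.6 supershift, because folded DNA can outlast the hybrid.

Evidence comes from one region in vitro, so run every control for each plant fragment.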